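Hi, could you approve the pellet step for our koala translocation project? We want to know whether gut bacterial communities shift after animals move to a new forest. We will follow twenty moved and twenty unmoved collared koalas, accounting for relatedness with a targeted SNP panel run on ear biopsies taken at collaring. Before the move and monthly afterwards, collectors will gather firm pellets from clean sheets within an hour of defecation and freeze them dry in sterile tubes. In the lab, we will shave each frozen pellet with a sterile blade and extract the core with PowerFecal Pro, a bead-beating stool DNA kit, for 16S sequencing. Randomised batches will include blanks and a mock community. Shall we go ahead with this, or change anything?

The first thing I wonder is what we lose by shaving. The outside of a pellet carries most of the shed koala cells, which would matter if we were genotyping from faeces. Our SNP panel runs on ear biopsies, though, so we can spare that layer. We may lose some mucus-associated bacteria, but we also remove the surface that touched the sheet and the air. That helps, because environmental contamination could differ between forests and imitate a translocation effect.

Will enough remain? A koala pellet is roughly two centimetres long and a centimetre wide, so taking a millimetre off all round leaves over half of it, comfortably enough for a 100 to 200 milligram extraction. Even at a conservative billion bacteria per gram, that gives about a hundred million cells. Reagent contamination should be negligible against that, and the blanks will show if it isn't.

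Could the community change before freezing? An hour allows a few doublings for the fastest growers in ideal broth, but a firm, cooling pellet is far from ideal, and its core is shielded from oxygen. Anaerobes that die still leave their DNA for 16S sequencing. Freezing without preservative is sound, and shaving while frozen avoids a thaw.

Diet is the other candidate, since eucalyptus is rich in polyphenols that inhibit PCR, and a new forest may mean different leaves. However, this kit includes inhibitor removal, and residual inhibition would mostly show up as poor amplification. Leaf chloroplasts may take some reads, but those are routinely filtered out, and bacteria should dominate after hindgut fermentation. Bead beating deals with tough cell walls, the mock community reveals extraction bias, and randomised batches keep processing from tracking treatment.

Finally, koala digesta can linger for several days to over a week, but monthly sampling is slow enough to see past that lag. The baseline samples and unmoved animals then account for individual and seasonal differences.

I'm confident in this pellet step and happy to approve it. Go ahead without changes.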